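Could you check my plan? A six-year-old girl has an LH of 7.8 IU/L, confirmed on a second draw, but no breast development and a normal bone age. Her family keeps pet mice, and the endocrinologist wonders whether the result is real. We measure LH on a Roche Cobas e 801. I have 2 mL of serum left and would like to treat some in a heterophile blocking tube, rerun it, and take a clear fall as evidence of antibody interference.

Your plan is sound. Blocking tubes can mislead on the Beckman Access/DxI LH assay, where they sometimes raise results severalfold, probably because the blocker's mouse antibodies interact with goat anti-mouse antibodies on the particles. You are using the Cobas assay, which captures its complexes on streptavidin particles and is ordinarily barely affected by the treatment. The usual reading therefore applies.

Treat one aliquot according to the tube instructions, and measure it beside an untreated aliquot in the same run, with your usual controls. Divide the treated result by the untreated one. Count a change as real if it exceeds about 2.8 times your replicate coefficient of variation (CV). With a CV of 3%, that means a change of more than about 8%.

A marked fall with steady controls supports interference, so tell the endocrinologist that the original value is unreliable. An unchanged result does not exclude interference, since no blocker catches every antibody. In that event, given her examination, send the remaining serum for measurement by another manufacturer's assay.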